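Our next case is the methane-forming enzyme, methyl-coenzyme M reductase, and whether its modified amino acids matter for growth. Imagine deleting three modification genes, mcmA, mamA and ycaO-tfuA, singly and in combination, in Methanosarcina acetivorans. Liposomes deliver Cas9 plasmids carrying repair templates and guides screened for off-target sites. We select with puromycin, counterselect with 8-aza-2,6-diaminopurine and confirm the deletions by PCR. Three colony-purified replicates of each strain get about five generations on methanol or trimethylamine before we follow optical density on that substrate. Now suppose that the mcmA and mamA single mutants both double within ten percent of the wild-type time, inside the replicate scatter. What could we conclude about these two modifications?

A normal growth rate is informative only if the cells have lost the modified enzyme. Five generations alone would leave about 3% of inherited protein, but forming a colony takes roughly 20 to 25 doublings, diluting it at least a millionfold before adaptation even begins. Methanosarcina carries multiple chromosome copies, yet Cas9 cuts any that retain the target, and colony purification and PCR make a surviving wild-type allele unlikely. Carryover cannot plausibly explain the result.

The more substantial question is how closely growth reports enzyme performance. Methyl-coenzyme M reductase is very abundant, roughly several percent to a tenth of cell protein, and may have spare capacity in substrate-rich cultures. As an illustration, if capacity were twice the required flux, a 30 to 50% loss of activity could leave doubling time almost unchanged, whereas a 90% loss would slow growth severalfold. Because essentially all methane production on either substrate passes through this enzyme, a crippled version could not be bypassed. Spare capacity thus limits claims about catalysis while leaving the growth conclusion intact. With a doubling time of roughly ten hours, any remaining penalty is around an hour or less, although even that could matter over long competition.

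The supported conclusion is that the cysteine methylation installed by McmA and the arginine methylation installed by MamA are each dispensable for near-normal growth on methanol or trimethylamine under the tested conditions. Neither is individually essential for a working enzyme, with peptide mass spectrometry providing direct confirmation that each methyl group is absent. The result does not establish unchanged kinetics, or dispensability under heat stress or substrate limitation. Whether the modifications compensate for one another is what the combined deletions will address.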